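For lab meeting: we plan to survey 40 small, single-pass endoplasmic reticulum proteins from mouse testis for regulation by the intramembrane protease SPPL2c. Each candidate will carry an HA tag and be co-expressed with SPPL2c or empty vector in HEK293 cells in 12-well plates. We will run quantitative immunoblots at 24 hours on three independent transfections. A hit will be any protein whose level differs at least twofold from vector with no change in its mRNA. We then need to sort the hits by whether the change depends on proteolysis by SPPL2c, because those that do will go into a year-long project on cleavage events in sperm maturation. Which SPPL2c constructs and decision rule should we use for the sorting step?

What is the natural comparison? I would set wild-type SPPL2c against a mutant with the catalytic aspartate of its GxGD motif changed to alanine. A change seen with both would not require proteolysis. The harder issue is whether a change seen only with wild type does.

Could transcription or ER crowding mislead me? Unchanged mRNA deals with the first, and an equally expressed, ER-localized mutant controls for the second.

Does every hit look like a substrate? No, because the twofold criterion also admits increases. Cleavage should deplete a full-length substrate, so an increase suggests stabilization by binding, or cleavage of something that controls the candidate's turnover.

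Wouldn't the mutant separate those? Only if it still binds normally. The aspartate lies within the membrane cavity that receives transmembrane helices, and these candidates are little more than such helices. A partner might be sheltered there uncut, then lose that protection in the mutant. It would score as proteolysis-dependent although nothing was cleaved. An active-site inhibitor could displace it too, so would not settle the matter.

Are decreases safe, then? They are safer, but binding could promote degradation, or cleavage of a trafficking protein could lower levels indirectly. With a year at stake, I want positive evidence of cutting, while remembering that fragments can be too short-lived to see.

So what would I do? I would retest all hits with vector, wild type and the aspartate mutant at matched ER expression, in three transfections. Changes reproduced by the mutant are proteolysis-independent. Decreases abolished by it are provisional substrates. Increases abolished by it, and partial effects, remain unresolved.

I would take two precautions before committing the year. Use co-immunoprecipitation to check that the mutant still binds each candidate, since lost binding makes the comparison ambiguous. Then require a wild-type-specific fragment, with proteasome inhibition if needed, for admission to the project. I am fairly confident that most provisional substrates will reflect proteolysis, but would not assume that of any increase.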